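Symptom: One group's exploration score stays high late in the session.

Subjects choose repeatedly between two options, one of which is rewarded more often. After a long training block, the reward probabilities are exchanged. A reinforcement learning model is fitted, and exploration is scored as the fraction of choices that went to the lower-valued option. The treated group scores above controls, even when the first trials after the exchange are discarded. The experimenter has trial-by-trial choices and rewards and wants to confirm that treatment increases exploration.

Possible cause: Treatment may strengthen habit. After reversal, the lower-valued option is usually the old favourite, so returning to it raises the score without any extra exploration. Discarding early trials fails because habit can outlast value relearning by dozens of trials.

Checks:

1. Identify each subject's favourite before reversal.
2. Using pre-choice values after reversal, calculate how often old is chosen when valued lower, and how often new is chosen when valued lower. Report both denominators, since the second is usually small.
3. Score the pre-reversal plateau, where habit and value agree. General randomness should raise this too. An excess confined to the old favourite afterwards suggests habit or slow relearning.
4. Fit all trials with P(old) = logistic(βΔQ + κΔH), where Q is value and differences are old minus new. Each option's trace starts at zero and follows H ← H + η(c − H), with c = 1 if chosen and 0 otherwise. Estimate η. Higher κ indicates habit, and lower β indicates randomness.

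These checks are not a validated correction. Try them on simulated habit-only and randomness-only differences using your schedule. If they cannot separate the two, report a "lower-value choice rate" with both interpretations.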